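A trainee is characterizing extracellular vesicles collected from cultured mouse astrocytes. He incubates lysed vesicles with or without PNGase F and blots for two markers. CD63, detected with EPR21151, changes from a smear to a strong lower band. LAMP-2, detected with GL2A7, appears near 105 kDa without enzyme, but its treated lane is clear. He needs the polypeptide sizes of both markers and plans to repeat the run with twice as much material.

**1. Is loading more likely to supply the missing size?**

No. A blank is the default expectation for GL2A7 after PNGase F, because digestion appears to disrupt what this clone recognizes. Extra vesicles would only add more protein that it cannot detect.

**2. What do the other lanes establish?**

The LAMP-2 band in the mock argues against destruction during incubation. The strong, shifted CD63 band shows that the enzyme worked and that digested material reached the membrane. Together they point to lost recognition. The empty lane itself proves neither that LAMP-2 is gone nor that all its N-glycans were removed.

**3. What should he do next?**

He should probe the same mock and digest with an antibody validated on deglycosylated mouse LAMP-2, such as a suitable cytoplasmic tail antibody matched to his isoform. A band around 40-50 kDa would give the size and confirm the explanation. This check matters because support for the GL2A7 effect is limited, varies among laboratories, and may not carry over from fibroblasts to vesicles.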